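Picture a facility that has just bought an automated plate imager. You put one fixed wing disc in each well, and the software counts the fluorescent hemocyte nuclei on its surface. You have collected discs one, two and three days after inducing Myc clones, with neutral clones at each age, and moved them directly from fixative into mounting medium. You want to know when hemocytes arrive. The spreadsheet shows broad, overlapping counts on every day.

You may be tempted to fill more plates. But think about what the machine is counting. A disc sits in hemolymph, and hemocytes stick loosely to it whatever its genotype. That load varies enormously. Recruited cells seem to spread out and hold on harder, so you can bring them into view by washing the others away. Your job is to find the right dose of washing.

First, keep your nuclear reporter, since antibodies bring many extra washes. Fix in 4% paraformaldehyde for thirty minutes at room temperature.

Second, take controls and a condition you know recruits. Wash them in PBS with 0.1% Tween-20, ten minutes at a time, with gentle rotation. Don't assume that soaking in a well will do. Image some discs after each of zero to five washes, and after any full staining or plate-washer routine you intend to use.

Third, plot cells per disc against washes. You want controls down to a steady few while the positive discs hold clearly more. Expect that at around three or four washes, although force may matter as much as number.

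Now, someone always objects that the controls lost more cells, so surely unwashed discs are fairer. But that unequal loss is exactly what we came to measure!

Fourth, lock the protocol and run your time course on new discs. If a day looks negative, consult the curve. High, scattered controls suggest too little washing. Bare discs everywhere, positive control included, suggest too much.

Fifth, have the software measure nuclear area. Larger nuclei suggest flattening, which gives you a check that needs no detachment.

Finally, report wash-resistant hemocytes per disc, and say how often, how long and how hard you washed. You haven't measured adhesion directly, or counted every cell touching the disc in life. And labs have had mixed results with this, so test it before you trust it.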